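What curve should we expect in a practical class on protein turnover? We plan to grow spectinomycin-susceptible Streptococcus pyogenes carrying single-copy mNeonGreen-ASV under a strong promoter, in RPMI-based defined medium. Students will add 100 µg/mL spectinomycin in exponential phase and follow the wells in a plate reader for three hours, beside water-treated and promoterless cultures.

A short-lived reporter raises the question of whether there is enough signal to watch it fall. Rapid removal keeps the starting level low, which defeats a measurement if that level is lost in background. In this species ASV does so for widefield imaging, where single cells are almost invisible and the milder LDD tag is preferable.

Your students, however, will read whole wells in a low-autofluorescence medium, and ASV decay is measurable that way. Keep the strain. Expect roughly 70% of the background-subtracted signal to go in three hours. Have them calculate k = −ln(F(t)/F(0))/t and then ln(2)/k, which should give a half-life of around an hour and a half.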